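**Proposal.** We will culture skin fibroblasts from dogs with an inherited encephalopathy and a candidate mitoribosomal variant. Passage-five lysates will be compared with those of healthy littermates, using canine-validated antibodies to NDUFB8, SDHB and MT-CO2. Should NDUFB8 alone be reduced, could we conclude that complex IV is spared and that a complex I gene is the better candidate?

**Review.** The inference runs from a remaining component to an operating system. Such inferences err towards health, since operation demands more than presence. Long-stored algae can give a respectable fluorescence ratio from their remaining photosynthetic machinery while transporting no measurable electrons.

MT-CO2 may be similarly uninformative. In human fibroblasts with severe mitoribosomal defects, this mtDNA-encoded protein can look normal although complex IV is deficient. The evidence is limited, and I can only suspect that dogs behave alike, but the authors risk missing a combined defect and abandoning the causal variant.

I recommend adding a separate blot for nuclear-encoded COX4 and measuring respiratory chain activities against a canine control range. Complex IV should be called spared only if activity and several subunits are normal. Normal MT-CO2 should not lower the candidate's ranking.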